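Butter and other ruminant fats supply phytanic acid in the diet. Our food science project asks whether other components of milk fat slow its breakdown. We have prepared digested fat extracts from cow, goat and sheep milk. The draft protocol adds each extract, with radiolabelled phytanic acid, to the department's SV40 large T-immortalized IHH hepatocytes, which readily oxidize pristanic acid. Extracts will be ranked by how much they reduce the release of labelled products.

The ranking will be carried out in HepG2 cells. IHH cells lack PEX7, which delivers phytanoyl-CoA hydroxylase to peroxisomes through the PTS2 targeting pathway. With α-oxidation already severely reduced, an inhibitory extract could appear harmless. Good pristanic acid oxidation does not exclude this problem, and neither does punctate catalase, which arrives by the PTS1 pathway.

Before dosing, we will confirm that both catalase and the PTS2 protein thiolase stain as puncta in the assay cells. Rates will be calculated as blank-corrected pmol of product divided by hours and mg protein. Each will then be divided by the vehicle rate, with total phytanic acid matched across wells. Control skin fibroblasts may substitute if liver origin proves unnecessary.

Only one IHH stock underlies the evidence, so the departmental culture will be stained in parallel. Diffuse thiolase beside punctate catalase will support its exclusion.

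Any follow-up on ether lipids will use control fibroblasts. HepG2 may contain very little plasmalogen and would first need measuring against them.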